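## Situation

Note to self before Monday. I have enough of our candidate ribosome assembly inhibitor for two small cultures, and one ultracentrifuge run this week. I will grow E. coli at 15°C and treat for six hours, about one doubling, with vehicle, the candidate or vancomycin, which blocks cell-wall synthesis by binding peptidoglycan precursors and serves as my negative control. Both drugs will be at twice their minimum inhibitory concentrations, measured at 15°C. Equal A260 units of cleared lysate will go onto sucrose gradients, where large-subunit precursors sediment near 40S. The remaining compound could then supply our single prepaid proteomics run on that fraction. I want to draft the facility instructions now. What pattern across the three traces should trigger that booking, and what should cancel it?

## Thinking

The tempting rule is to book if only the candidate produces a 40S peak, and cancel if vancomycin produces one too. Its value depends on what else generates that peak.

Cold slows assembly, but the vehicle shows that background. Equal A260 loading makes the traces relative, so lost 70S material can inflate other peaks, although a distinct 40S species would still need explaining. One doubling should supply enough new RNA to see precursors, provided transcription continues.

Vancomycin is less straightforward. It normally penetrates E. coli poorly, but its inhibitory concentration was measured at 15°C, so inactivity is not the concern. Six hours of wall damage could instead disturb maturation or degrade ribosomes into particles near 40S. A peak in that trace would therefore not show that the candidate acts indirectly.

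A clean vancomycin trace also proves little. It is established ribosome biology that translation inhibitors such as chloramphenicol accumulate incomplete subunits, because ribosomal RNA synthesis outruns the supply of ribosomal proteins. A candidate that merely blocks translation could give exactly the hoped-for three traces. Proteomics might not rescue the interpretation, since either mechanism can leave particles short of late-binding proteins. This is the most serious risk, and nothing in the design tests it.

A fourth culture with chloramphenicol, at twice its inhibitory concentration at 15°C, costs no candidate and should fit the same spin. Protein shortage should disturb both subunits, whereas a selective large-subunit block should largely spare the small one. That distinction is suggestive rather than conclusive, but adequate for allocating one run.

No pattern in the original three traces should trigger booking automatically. Nor should either antibiotic's trace cancel it automatically. Six hours at twice the inhibitory concentration gives a wall inhibitor time to injure or lyse cells, and damaged large subunits could sediment alongside true precursors. A valid run may therefore show a 40S peak with both vancomycin and the candidate, for entirely different reasons. Requiring a clean control would risk discarding a real inhibitor. Proteomics may not separate direct from indirect inhibition, but it can help distinguish a precursor from debris, so it remains useful when the peak is shared.

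Add chloramphenicol as an aid to interpretation, and tell the facility to book once inspection confirms a distinct, collectable 40S excess in the candidate over vehicle, whether or not vancomycin has one too. Cancel if the candidate resembles vehicle or gives only a degradation smear.

Ask the facility to look for bound assembly factors as well as missing late-binding proteins, because missing proteins alone could reflect degradation. Until those results arrive, describe the fraction only as a particle that accumulates under treatment. A six-hour peak cannot establish blocked assembly, and that claim would need support from the particle's composition, its early appearance or its ability to mature after washout.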